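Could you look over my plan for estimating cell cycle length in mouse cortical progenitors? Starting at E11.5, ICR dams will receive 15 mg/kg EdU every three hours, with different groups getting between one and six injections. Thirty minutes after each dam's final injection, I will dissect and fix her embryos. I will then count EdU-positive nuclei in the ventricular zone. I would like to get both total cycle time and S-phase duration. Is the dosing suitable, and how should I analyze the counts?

Counts like these arise as successive progenitors enter S phase and take up EdU, so the labeled fraction climbs until all cycling cells are marked. That requires pulses closer together than the length of S phase.

Such frequent dosing at E11.5 becomes a problem when offspring must be reared, since stillbirth and abandonment can remove almost the whole cohort. Your embryos are fixed half an hour after the last dose, so those losses cannot affect you. Keep the three-hour interval.

1. Count labeled and total ventricular zone nuclei at matched positions, using several litters per time point.
2. Plot the labeled fraction against time since the first injection, and confirm that it levels off. The plateau is the growth fraction, GF.
3. Fit the rising portion to fraction = GF × (t + Ts)/Tc, assuming a roughly uniform population at steady state.
4. Calculate cycle time as Tc = GF/slope and S-phase duration as Ts = intercept/slope.

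Include the usual vehicle controls for cell death and mitotic counts, because EdU can still disturb the tissue itself.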